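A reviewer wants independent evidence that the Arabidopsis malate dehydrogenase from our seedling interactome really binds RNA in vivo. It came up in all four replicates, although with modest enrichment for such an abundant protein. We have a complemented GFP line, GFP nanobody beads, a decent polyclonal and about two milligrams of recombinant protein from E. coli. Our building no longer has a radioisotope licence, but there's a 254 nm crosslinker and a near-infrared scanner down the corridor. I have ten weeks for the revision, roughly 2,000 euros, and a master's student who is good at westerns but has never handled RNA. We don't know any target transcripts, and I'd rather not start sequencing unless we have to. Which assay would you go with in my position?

I'd do a fluorescent version of the PNK assay on your GFP line: crosslink, purify the protein stringently and label the attached RNA. It reverses the logic of your capture, needs no known targets and is mostly an IP and a blot.

1. Irradiate seedlings on ice at your interactome dose, then freeze and grind 1 to 2 g per sample.
2. Lyse with protease inhibitors, treat with DNase and digest with low and high RNase I, starting about a hundredfold apart.
3. Capture on 20 µl of nanobody beads. Wash with 1 M NaCl and then 4 to 8 M urea to remove partners.
4. Wash into reaction buffer and dephosphorylate the RNA ends with T4 PNK at pH 6.5 without ATP. Ligate an infrared-labelled pCp or adaptor with T4 RNA ligase 1 overnight at 16 °C.
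5. Run a Bis-Tris gel, transfer to nitrocellulose and scan the whole membrane, then detect the protein with your polyclonal in the other channel.

You want a UV-dependent smear that collapses towards the fusion, around 60 to 65 kDa, at high RNase. An adaptor adds roughly another 20 kDa. Include no-UV seedlings and a free GFP line, ideally with similar expression in the same compartment. Have the student learn on a known binder such as GRP7-GFP if you can get it, so that a blank is interpretable.

If the label lands elsewhere, look for a corresponding minor band on a more sensitive western scan, allowing for any adaptor, before blaming a contaminant. A scarce form or fragment can carry most of the label. Especially for a smaller band, check whether it grows as the lysate stands, which would indicate cleavage after lysis.

Sow and order now, then allow three weeks for setup and three for three biological replicates. The reagents should fit your budget.

If labelling isn't working by week five, switch to silica-column capture of crosslinked RNA (2C) from wild-type seedlings and blot with your polyclonal, including no-UV and RNase-before-column controls. It's easier and tests the endogenous protein, but is closer to your original method.

I'd leave the recombinant protein in the freezer, since binding in vitro won't answer this reviewer, and you shouldn't need sequencing.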